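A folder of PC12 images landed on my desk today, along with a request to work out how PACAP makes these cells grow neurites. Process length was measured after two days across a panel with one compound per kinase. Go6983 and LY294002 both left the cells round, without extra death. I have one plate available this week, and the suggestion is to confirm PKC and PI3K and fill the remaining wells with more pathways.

Those wells are better spent on fewer pathways. PC12 cells can carry functional L-type calcium channels, which both compounds reportedly affect, so my two hits might be a single off-target seen twice. Repeats, viability stains and phosphorylation blots would look reassuring either way.

The most valuable wells get chemically unrelated inhibitors. I will pair Go6983 with a PKC pseudosubstrate and LY294002 with wortmannin, at no more than 1 µM. Wortmannin will not survive two days in medium, so I must replenish it and follow phospho-Akt, and likewise verify PKC suppression. Other wells get nifedipine or diltiazem to block the channel directly. Each gets a dose series, with and without PACAP. PMA alone and forskolin alone will ask whether PMA-responsive PKCs or the usual cAMP route suffice, which is separate from being necessary.

A kinase counts only if independent inhibitors agree. If neurites survive verified kinase inhibition but fail under both channel blockers, I will provisionally favour the channel, then knock it down and measure whether the original compounds lower calcium entry.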